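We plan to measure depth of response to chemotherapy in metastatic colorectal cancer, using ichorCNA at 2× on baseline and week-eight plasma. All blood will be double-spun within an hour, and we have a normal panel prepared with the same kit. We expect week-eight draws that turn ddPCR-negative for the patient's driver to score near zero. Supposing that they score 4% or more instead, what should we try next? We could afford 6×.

A mismatched reference panel would be most people's first suspect, but yours shares the samples' library preparation.

I'd look at the expectation itself. You would be adjusting a global measurement until it agreed with the disappearance of one marker. That is unsafe wherever the marker can vanish while its source remains, because the adjustment may erase real signal along with background.

A week-eight sample at 15% could contain abundant tumor DNA that ddPCR misses, perhaps through clonal change or assay failure. Tuning it away would turn a poor response into a deep one. A cluster at 4–5% could instead be ichorCNA's floor, which can persist at 6× with low-purity settings. Many datasets have no such plateau and fall to zero even with tumor DNA present, and the reason for the difference is untested.

So stop treating ddPCR negativity as an upper bound, and spend first on finding your floor. Sequence healthy donors outside the panel and patient samples with independent evidence of low burden. Split the ddPCR-positive draws into quartiles of allele fraction, and see whether ichorCNA still follows them in the lowest ones. Where it flattens, report the values as unquantifiable. If you need numbers there, try a model that adds short-to-long fragment ratios, trained on ddPCR allele fractions and validated by leaving out whole patients. Regard negatives well above the floor as plausible persisting disease, and compare each with its baseline profile and the patient's scans.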